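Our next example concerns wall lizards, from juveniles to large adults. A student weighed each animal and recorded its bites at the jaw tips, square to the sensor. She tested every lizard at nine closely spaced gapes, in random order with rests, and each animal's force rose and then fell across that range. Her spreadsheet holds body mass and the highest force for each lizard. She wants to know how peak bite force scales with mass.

Most of you would begin by regressing log force on log mass, and here you would be right.

Think about when that would mislead you. If every animal bites the same plates, small ones open wider, and each delivers an unknown fraction of its peak. The best angle can also change with size, so you cannot even assume that the small ones lose more. You would then have to estimate an optimum for each size class before correcting, since a single curve could send the slope in the wrong direction.

But this student took every lizard through a range of gapes and saw its force climb and decline. Wherever an individual's optimum lies, she has bracketed it closely, and her spreadsheet already contains its peak. There is no shortfall for an angle model to restore.

So fit log peak force = a + b log mass, with one point per lizard. Inspect the residuals for curvature and outliers as you normally would, and report b with its confidence interval.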